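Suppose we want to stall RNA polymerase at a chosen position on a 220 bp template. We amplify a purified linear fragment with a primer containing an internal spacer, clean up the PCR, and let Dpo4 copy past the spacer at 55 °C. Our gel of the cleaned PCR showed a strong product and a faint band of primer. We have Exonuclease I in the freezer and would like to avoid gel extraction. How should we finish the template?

Many of you will want to add the exonuclease right away, since the buffer suits it. But think about what cooling to 37 °C does. Primers begin to stick to one another through short matches, and Dpo4, which is still working, can fill them out into double-stranded dimers. Exonuclease I cannot remove those. Your primer band may vanish partly because it has become a different contaminant.

So take the reaction directly from 55 °C to a purification column, and get rid of the polymerase and dNTPs. Could you just heat it briefly? No, because Dpo4 is thermostable. You may skip this column only when denaturing PAGE with a stain like SYBR Gold reveals no primer, and we saw some.

Next, make the eluate 1X in ThermoPol buffer. Each 100 µl gets half a microliter of Thermolabile Exonuclease I, four minutes at 37 °C, and one minute at 80 °C, followed by a last column.

This advice rests on one laboratory's qualitative observations, so run samples from before and after digestion. A new band between primer and template calls for gel purification.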